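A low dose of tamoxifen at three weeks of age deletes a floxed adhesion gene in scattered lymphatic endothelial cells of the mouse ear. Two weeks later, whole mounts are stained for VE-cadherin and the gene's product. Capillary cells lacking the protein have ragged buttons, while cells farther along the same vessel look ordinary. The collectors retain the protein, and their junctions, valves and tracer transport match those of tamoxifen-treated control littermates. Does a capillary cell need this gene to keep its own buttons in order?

Compare deleted with undeleted cells in the same capillaries, and read a consistent difference as a local requirement. This follows from how a junction score arises.

As simple bookkeeping, let B be the normal score, L the effect of losing the gene in that cell, and C any effect of damage to the collector it drains into. Then:

Deleted cell = B + L + C

Undeleted cell = B + C

Control littermate = B

When collectors are severely disrupted, C can matter, because even untargeted capillaries can develop disorganized buttons within two weeks. Mutant minus littermate then gives L + C, which is why pan-lymphatic deletion alone cannot establish L.

In these ears, however, the collectors keep the protein, look normal and transport tracer. C drops out, and either comparison estimates L.

Measure button length, spacing and orientation, scoring borders shared by deleted and undeleted cells separately. Calculate deleted minus undeleted for each mouse, and use mice as replicates. A reproducible difference supports a cell-autonomous role.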